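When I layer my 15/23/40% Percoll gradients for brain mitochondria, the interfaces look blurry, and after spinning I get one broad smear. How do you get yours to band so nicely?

Sharp bands start with sharp interfaces, and blur before spinning means the layers are mixing as you pour. Try underlayering. Resuspend the crude pellet thoroughly in 15% Percoll, then slowly deliver the 23% and finally the 40% beneath it through a long blunt needle, about 3 ml each. Use cold solutions made in the same isotonic buffer, and spin promptly.

Run at about 30,700 × g for ten minutes at 4 °C in a fixed-angle rotor, with slow acceleration and no brake. Much longer spins erase the steps because Percoll forms its own gradient. Collect nonsynaptic mitochondria at the 23/40% interface.

If crisp layers still smear, halve the tissue load and remake the dilutions. Practising with a little phenol red in the middle layer makes mixing easy to see.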